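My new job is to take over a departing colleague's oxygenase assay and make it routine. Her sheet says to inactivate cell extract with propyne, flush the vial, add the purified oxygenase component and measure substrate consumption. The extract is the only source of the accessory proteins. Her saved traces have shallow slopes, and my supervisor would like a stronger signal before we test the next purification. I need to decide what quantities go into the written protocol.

The line I most need to get right is the enzyme dose, and I should write it as a ratio. Simply tripling it could erase the signal. The likely reason, though unproven, is that spare oxygenase captures coupling protein needed for turnover.

I will write: "Measure extract protein and hold it at 3.3 mg/mL. Begin at 0.1 mg of oxygenase per mg, and test 0.025, 0.05 and 0.2 alongside. Active enzyme may show nothing at 0.25." Those figures are provisional, so every batch gets its own curve.

Each run also needs a buffer vial, inactivated extract alone, and mock-treated extract both with and without the largest dose to detect inhibition. Apparent activity will be the gain over inactivated extract divided by oxygenase mass, taken only where doubling the dose doubles the gain.

For steeper slopes, I will raise purified ferredoxin and coupling protein mole for mole with the oxygenase. The extract stays, since a substitute reductase may not support turnover. Batches that still fail go for iron and γ subunit checks.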